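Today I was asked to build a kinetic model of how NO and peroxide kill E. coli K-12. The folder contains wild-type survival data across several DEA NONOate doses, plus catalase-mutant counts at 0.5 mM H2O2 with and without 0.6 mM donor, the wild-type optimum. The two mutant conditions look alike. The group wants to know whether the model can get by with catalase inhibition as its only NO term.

I cannot drop terms yet. Sensitization through blocked respiration saturates at low NO, while excess NO protects, so 0.6 mM probably gave a false negative. We should have lowered the donor too.

I will request mutant counts at 0.06 mM donor with 0.5 mM H2O2 first, then vary both, including single-agent controls. Using surviving fractions, I will calculate I = log10[S(both) / (S(donor) × S(H2O2))]. If I is negative at low donor and approaches zero at high donor, my model needs both a second sensitizing term and a protective term.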